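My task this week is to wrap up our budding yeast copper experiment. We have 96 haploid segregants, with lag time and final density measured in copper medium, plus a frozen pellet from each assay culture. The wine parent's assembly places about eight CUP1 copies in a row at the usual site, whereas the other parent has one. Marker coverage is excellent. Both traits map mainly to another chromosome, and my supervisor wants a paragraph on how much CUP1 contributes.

Eight copies in a row is the detail that stops me. Such repeats can recombine unequally, so a segregant with wine markers on both sides might carry only three. Neither the assembly nor denser genotyping tells me what dosage each spore ended up with, and losses could flatten a real peak.

So the pellets come first. I will run quantitative PCR for CUP1 on all 96, normalize to a single-copy gene, and calibrate against the one-copy parent. Plotting counts by haplotype will show how faithfully the array was passed on.

With G as the allele at the main peak, I will fit trait = a + b × copies + c × G + d × copies × G. Coding G as zero or one gives slopes of b and b + d, each needing a confidence interval. Lag and density get separate fits, because the responsive background may differ between them.

If a slope holds among wine-haplotype carriers alone, I will confirm it in otherwise identical clones of the responsive background, including a one-copy clone and rechecking counts during the assay.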